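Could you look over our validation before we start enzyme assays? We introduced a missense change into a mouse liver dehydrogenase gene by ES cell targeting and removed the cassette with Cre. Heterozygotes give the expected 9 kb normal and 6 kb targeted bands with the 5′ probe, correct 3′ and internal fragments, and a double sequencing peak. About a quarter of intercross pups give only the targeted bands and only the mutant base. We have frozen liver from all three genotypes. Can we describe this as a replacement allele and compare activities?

Yes, you can do both. Correct fragments and a double peak leave room for doubt when they come only from heterozygotes. Targeting can create a tandem duplication longer than the probed fragments, and the untargeted chromosome then masks the normal copy retained beside the mutant one.

Your intercross has already removed that chromosome. A retained copy would put a normal band and a normal base in every pup, including homozygotes. Yours include animals with neither, so that explanation is excluded. You do not need a dosage assay or genome sequencing to address it.

I would proceed with the ordinary workflow.

1. Assemble the validation figure. Show the restriction map, probe positions, blots and sequence traces for all three genotypes, so that readers can see the normal sequence disappear.

2. Genotype the colony with a routine PCR across the remaining loxP site. Include a known sample of each genotype and a no-template control.

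3. Sequence liver cDNA from homozygotes to confirm that the mutation is expressed and the neighbouring exons are joined correctly. Compare transcript levels with wild type by RT-qPCR.

4. Measure the enzyme by immunoblot, using an antibody whose epitope lies away from the substitution. This will help you distinguish a shortage of enzyme from impaired catalysis.

5. Assay wild-type, heterozygous and homozygous littermates matched for age and sex, with the operator blind to genotype. Keep the reaction linear with time and lysate amount, and treat each mouse as one replicate.

6. Report activity both per milligram of total protein and relative to enzyme abundance, with confidence intervals for the differences between genotypes.

Your methods can state that the mutant sequence replaced the normal sequence, as shown by loss of the normal band and base in homozygotes. You can treat the heterozygotes as having one copy of each.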